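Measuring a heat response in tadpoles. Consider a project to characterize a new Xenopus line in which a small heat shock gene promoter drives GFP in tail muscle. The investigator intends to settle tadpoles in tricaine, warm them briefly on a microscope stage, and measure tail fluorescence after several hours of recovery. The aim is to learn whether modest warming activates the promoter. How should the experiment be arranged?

Warm the animals unanesthetized and immobilize them only for measurement. In zebrafish embryos, routine tricaine during an hour at 37 °C abolishes induction of hspb11:GFP, probably by stopping muscle activity. That block may not extend to another species or promoter, but it is a risk to check, since it would make a working line appear unresponsive.

If warming must take place under anesthesia, begin with four groups of 20–30 siblings: warmed and unwarmed, each with and without buffered tricaine at the intended dose. Choose a temperature suitable for Xenopus. Wash every group after treatment, allow equal recovery, and image all of them under identical conditions. Then subtract unwarmed from warmed fluorescence within each anesthetic condition.

Induction that appears only without tricaine, or is clearly stronger without it, shows masking. No induction in either condition calls for checking the stimulus and readout. Use tricaine during warming if both conditions give a clear and equal rise, and otherwise add it just before imaging.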